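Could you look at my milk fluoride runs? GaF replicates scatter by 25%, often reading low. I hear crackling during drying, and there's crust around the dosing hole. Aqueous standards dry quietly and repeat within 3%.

The milk is almost certainly boiling and spattering during drying. That explains the crackling, crust and erratic low results, since protein and fat form a skin that traps steam.

Clean off the crust, check the capillary tip and injection depth, and replace the tube if deposits remain. Then try these in order:

- Slow the drying. Start with 80 °C for 20 s, ramp at 1 to 2 °C/s to 110 °C and hold for 20 s, then approach 350 °C at about 20 °C/s. Watch with the camera or mirror and slow down wherever it bubbles.
- Reduce the load. Dilute well mixed milk two to fivefold if sensitivity allows, or inject less. About 0.05% Triton X-100 helps it spread and keeps the capillary cleaner. Add it to standards and blanks too.
- If drying is quiet but carbon builds up, add a short air ashing step near 500 °C if your furnace supports it, purging with argon before heating further.

Run five replicates and a spiked milk, aiming for silent drying, about 5% RSD and 90 to 110% recovery. If precision returns but recovery stays low, suspect calcium suppression and use further dilution or standard additions. Extra heat can worsen that suppression, so also try vaporizing near 1300 °C if you run hotter, recalibrating there. A fluoride electrode with TISAB is a good fallback. Repeat the affected runs, since averaging won't correct for lost sample.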